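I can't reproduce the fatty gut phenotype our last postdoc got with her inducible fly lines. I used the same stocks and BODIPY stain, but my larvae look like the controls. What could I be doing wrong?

My first suspicion is that your induction differs from hers in strength or timing. Assuming a GAL80ts system, put a thermometer beside the vials and confirm 29 to 30°C, then check her notebook for the age at shifting and hours induced. Crossing the driver to UAS-GFP on the same schedule will quickly tell you whether induction works. If her lines block dynamin (shibire), droplets can build up by about 6 hours and largely fade by 24. The window may vary with stage and diet, so try 3, 6 and 12 hours before inducing for longer.

Next come staging and food. Use a four-hour lay, about 50 larvae per vial and her recipe, and dissect feeding larvae at the stage she used, since gut fat changes once they wander. Image the same region she did, using her original files as a guide.

Then check the genotypes. Confirm the cross direction and that you're excluding balancer larvae with a marker visible at that stage, such as Tubby or GFP. Stocks can also get contaminated or lose a transgene, so check markers or run a PCR.

If controls show crisp droplets, the stain is probably fine, provided the signal isn't saturated. If they don't, use fresh BODIPY 493/503 at about 1 µg/ml and leave out detergent.

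I'd do one run with the GFP cross, your experimental cross and, ideally, fat body apolipophorin RNAi as a positive control, all scored blind. If both controls work and yours stays negative, try a backup stock and ask her what never got written down.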